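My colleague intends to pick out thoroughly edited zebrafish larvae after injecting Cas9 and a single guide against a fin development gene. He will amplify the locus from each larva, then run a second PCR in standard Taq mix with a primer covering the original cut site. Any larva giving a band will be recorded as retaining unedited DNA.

This plan risks rejecting the very larvae he wants. Small indels can amplify with a wild-type primer at 1.5 mM MgCl₂, as is known in mice, where 0.8–1.0 mM silences most of those near the cut. A hotter annealing step may serve instead. Experience varies from lab to lab, so he should test both adjustments on a sequenced one-base zebrafish mutant, alone and spiked with 1% wild type. I would have him score larvae only under conditions where the spiked sample reliably amplifies and the pure mutant does not.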